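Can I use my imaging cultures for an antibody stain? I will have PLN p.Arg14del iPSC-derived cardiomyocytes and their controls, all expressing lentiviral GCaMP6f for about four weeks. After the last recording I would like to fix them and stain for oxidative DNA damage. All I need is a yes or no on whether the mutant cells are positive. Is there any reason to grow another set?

You can use the ones you have planned. Long-term GCaMP expression is a problem when you want the size of this mutation's effect, because it raises force and eases several stress markers in mutant heart tissues. That kind of measurement needs sensor-free material.

You are asking only whether the damage is present, and with the sensor on board it remains detectable in these mutants and absent in controls. Fix both genotypes after imaging, stain them side by side with your usual staining controls, and score them as positive or negative.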